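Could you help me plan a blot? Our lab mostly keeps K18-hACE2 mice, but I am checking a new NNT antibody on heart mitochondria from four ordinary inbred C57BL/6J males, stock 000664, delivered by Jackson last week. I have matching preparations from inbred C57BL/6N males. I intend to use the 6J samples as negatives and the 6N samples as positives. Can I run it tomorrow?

A hasty answer would reject your negatives by extending doubts about K18-hACE2 to these mice. That line had mixed founders and can retain intact Nnt despite a C57BL/6J label, so it needs genotyping. Your hearts come from the inbred C57BL/6J stock itself, in which the deletion is fixed.

Run the blot tomorrow. Load equal amounts of mitochondrial protein, put both substrains on one membrane, and include a mitochondrial loading control. Expect full-length NNT in the 6N lanes and none in the 6J lanes.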